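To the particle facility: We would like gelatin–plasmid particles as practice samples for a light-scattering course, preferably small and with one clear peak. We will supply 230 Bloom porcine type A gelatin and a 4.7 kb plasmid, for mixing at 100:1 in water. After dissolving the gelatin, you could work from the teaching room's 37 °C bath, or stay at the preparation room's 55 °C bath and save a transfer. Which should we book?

Thank you for the details. The choice of room also sets the state of the polymer when the particles form. Where warming undoes a chain's ordered structure, identical ingredients can assemble differently on either side of that transition.

For gelatin the transition lies near 40 °C, between your two baths. Whether helix loss is really the cause remains unproven, but the hotter bath will give particles over twice as large and far less uniform. Your students would struggle with broad distributions and might blame their own measuring technique.

Please book the teaching room, since the gelatin should be dissolved hot but cooled before it sees DNA. We will equilibrate 10 mg/mL gelatin and 100 µg/mL plasmid at 37 °C, add the plasmid to an equal volume of gelatin, and vortex at maximum for sixty seconds. We suggest a 30:1 batch too, which may be narrower still. The 55 °C bath would be needed again only if you wanted the finished particles stabilized by heating and chilling.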